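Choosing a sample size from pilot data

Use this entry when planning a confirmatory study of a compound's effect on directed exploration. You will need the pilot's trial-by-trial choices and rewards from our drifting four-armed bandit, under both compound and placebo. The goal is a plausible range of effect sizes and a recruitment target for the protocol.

1. Build a choice trace, since one-back bonuses miss older repetition, which resembles uncertainty avoidance. Zero H each session, then update every arm after each trial: H_i ← H_i + α(1[i chosen] − H_i).

2. Fit P(i) ∝ exp[β(μ_i + φU_i + ρH_i)] hierarchically. Use Kalman means for μ and, provisionally, the number of distinct alternatives sampled since choosing i for U.

3. Let the compound shift β, φ, ρ and logit α, because weaker or shorter perseveration can hide falling exploration.

4. Simulate recruitment targets across the φ shift's interval. Repeat with α = 1, since this correction's size is poorly established.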